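Seeing a thin polymer film flatten quickly, one might infer that it has a low viscosity. On a nonstick surface, however, it may be skidding. A model that prohibits skidding matches the measurements anyway, by lowering viscosity. Quite generally, an effect denied its own term turns up under another name.

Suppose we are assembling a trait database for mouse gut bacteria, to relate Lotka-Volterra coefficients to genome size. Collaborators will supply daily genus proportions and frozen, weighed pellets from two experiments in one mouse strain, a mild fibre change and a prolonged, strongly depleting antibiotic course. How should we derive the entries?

A log-ratio fit to proportions denies changing load any term, so its influence may be filed as a bacterial trait. Load is our skidding, and growth rate, being the intercept, is probably our viscosity, though without a known direction of error. We could invent or obscure a relationship with genome size.

Which entries suffer is an empirical matter, and the evidence is limited. With widely varying load, growth rates can be wholly inconsistent between log-ratio and absolute fits. Interactions remain fairly consistent, despite being the only terms that load multiplies, and perturbation effects are steadiest.

Therefore, quantify totals from the pellets. Within each experiment, divide by the mean and find the variance. Well below 1, as is likely for fibre, enter all three classes as differences from a shared reference taxon. Near or above 1, exclude log-ratio growth rates and enter the others provisionally, flagging much higher variances as untested.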